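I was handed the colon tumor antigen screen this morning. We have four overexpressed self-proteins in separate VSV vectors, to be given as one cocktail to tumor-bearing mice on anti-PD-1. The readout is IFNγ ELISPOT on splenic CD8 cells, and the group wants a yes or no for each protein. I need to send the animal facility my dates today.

My instinct is to book day 10, but that follows the antiviral clock. Self-reactive CD8 responses can keep climbing afterward, and at a quarter dose apiece, a true positive might not show yet.

I'll therefore book the deciding cohort for 30 days after dosing ends, with a day 10 cohort just to show direction. Each gets irrelevant-antigen vector controls matched for dose and antibody. No protein gets a no until it has also failed late, alone, at full dose. The basis for day 30 is slim, so borderline, rising counts will mean sampling later.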